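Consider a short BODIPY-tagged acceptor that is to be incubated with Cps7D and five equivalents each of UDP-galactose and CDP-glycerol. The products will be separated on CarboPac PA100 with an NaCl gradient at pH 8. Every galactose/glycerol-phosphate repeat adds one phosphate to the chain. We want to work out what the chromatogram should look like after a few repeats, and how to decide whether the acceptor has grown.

The two halves of this repeat move a short acceptor in opposite directions on the column. Galactose makes it elute earlier by an amount a, and glycerol-phosphate makes it elute later by an amount b. As rough bookkeeping, retention after n repeats is

t(n) ≈ t(0) + n(b − a).

Counting phosphates alone assumes that a is zero and predicts a ladder. In fact a is close to b, so t(n) stays near t(0) for at least five repeats. Retention therefore cannot reliably distinguish this product from starting material. A single transfer remains visible, and the cancellation fades for longer polymers, which elute progressively later.

Size and charge both accumulate, so we need a separation based on those, which PAGE provides. Its stain also detects untagged chains made from scratch, so we need a no-acceptor reaction as well.

Begin with 10 µl of sample plus 10 µl of 2 M sucrose. Run a 25% gel with the reaction, unreacted acceptor and no-acceptor control, stain with Alcian blue/silver, and score acceptor-dependent products as extension without assigning n.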